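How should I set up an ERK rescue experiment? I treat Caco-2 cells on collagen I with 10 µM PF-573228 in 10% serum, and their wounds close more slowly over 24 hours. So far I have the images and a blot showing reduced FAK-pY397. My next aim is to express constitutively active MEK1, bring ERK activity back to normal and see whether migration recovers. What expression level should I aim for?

First find out whether there is any lost ERK signal to restore. In Caco-2 cells under these conditions, PF-573228 can raise phospho-ERK within an hour and leave it nearly doubled at 24 hours, even as pY397 and migration fall. Your construct might add to an excess.

Collect treated and vehicle lysates at one hour and 24 hours under your wound assay conditions. Probe for phospho-ERK, FAK-pY397 and both total proteins. For each kinase, divide the treated phospho/total ratio by the vehicle ratio from the same time. Use two-sided tests, with replicate numbers based on pilot variability. You need your own blots because reports are mixed, and FAK inhibitors lower phospho-ERK or leave it unchanged in some other cells.

If phospho-ERK falls, titrate MEK1 to restore the vehicle level. If it is unchanged or elevated at both times, these blots give you no deficit to rescue. Follow up a rise with a dose series and an unrelated FAK inhibitor or knockdown, since feedback is an untested explanation and 10 µM may have off-target effects.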